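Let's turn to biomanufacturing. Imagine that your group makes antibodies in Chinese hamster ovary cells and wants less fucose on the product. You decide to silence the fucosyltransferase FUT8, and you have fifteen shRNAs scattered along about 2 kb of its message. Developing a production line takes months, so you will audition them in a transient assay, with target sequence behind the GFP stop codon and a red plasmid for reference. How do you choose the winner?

You will be tempted to clone all 2 kb at once. But with that much sequence behind GFP, an effective hairpin can leave plenty of green, and the farther away its site is, the worse it tends to look. Perhaps translation continues for a while after a distant cut, or perhaps the RNA folds differently. Either way, you could be ranking partly by location.

So build four or five reporters. Give each about 400 to 650 bases of the message, in the sense direction, right after the stop codon, and challenge each hairpin with the piece it recognises. Every piece gets its own empty-vector and non-targeting controls.

Two days later, take each colour's percentage of positive cells times their geometric mean brightness. Express that as a fraction of the piece's empty-vector value. Divide the green fraction by the red, subtract the result from one, and multiply by a hundred. Look for better than about 75%, with red holding steady.

This advice rests on limited work in human cells, so test your leaders on the hamster transcript itself. And remember that none of this makes distant sites worse in a natural mRNA.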